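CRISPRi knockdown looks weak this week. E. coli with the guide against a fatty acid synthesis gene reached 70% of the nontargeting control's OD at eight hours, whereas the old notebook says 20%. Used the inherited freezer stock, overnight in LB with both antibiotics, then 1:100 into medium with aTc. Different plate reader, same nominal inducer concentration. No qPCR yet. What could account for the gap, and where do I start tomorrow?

My best bet is that cells with broken CRISPRi have taken over the culture. Leaky repression of fatty acid synthesis favours mutations in dCas9 or the guide, and antibiotics only ensure that the resistance markers stay. Next likeliest is degraded aTc, which is light sensitive. The third possibility is the measurement: readers differ in aeration and linear range, and a control that plateaus early lets the knockdown catch up.

Tomorrow, streak both strains from the freezer onto LB with both antibiotics, and make fresh aTc, keeping it dark at minus 20. If you can start overnights tonight, also spot tenfold dilutions on plates with and without aTc. With a strongly inhibitory guide, induction should give far fewer or much smaller colonies. A sizeable minority of large colonies indicates a mixed stock, while no effect suggests complete takeover or failed induction.

In the reader, compare no aTc, old aTc and fresh aTc at the notebook concentration, plus fresh at 200 ng/mL if that is higher. Run both strains at 1:100 and 1:1,000 and record full, blank-subtracted curves. If fresh aTc restores the effect, discard the old tube. If only the higher dilution works, use that, since existing enzyme takes several doublings to dilute out. A stall followed by regrowth suggests escapers. Check the eight-hour ratio on diluted samples in a cuvette, and if it is near 20%, the reader was compressing your high readings.

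Once you have colonies, test six or so and freeze a responsive one from its uninduced culture. If none responds, send the plasmids for whole-plasmid sequencing and transform verified ones into a clean parent. Do check that your medium and temperature match the notebook too, as both can change the phenotype.

Leave qPCR until you have a verified clone, because a mixed population would just look like partial knockdown.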